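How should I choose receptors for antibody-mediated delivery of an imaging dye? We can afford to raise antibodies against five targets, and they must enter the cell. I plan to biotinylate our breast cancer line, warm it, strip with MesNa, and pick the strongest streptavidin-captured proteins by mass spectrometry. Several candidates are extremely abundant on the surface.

An abundant receptor that barely enters could top that ranking, because surface biotin surviving MesNa looks internalized. How much survives depends on the lab, so compare your own never-warmed, stripped cells with warmed ones. If the leftover matters, block it on intact cells with free streptavidin, wash thoroughly, then lyse. Blocking works in HeLa, though it may not last through capture, so check that your line shows lower background and unchanged corrected uptake. In every case, subtract an identically processed, never-warmed sample, and choose your five from receptors well above that background.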